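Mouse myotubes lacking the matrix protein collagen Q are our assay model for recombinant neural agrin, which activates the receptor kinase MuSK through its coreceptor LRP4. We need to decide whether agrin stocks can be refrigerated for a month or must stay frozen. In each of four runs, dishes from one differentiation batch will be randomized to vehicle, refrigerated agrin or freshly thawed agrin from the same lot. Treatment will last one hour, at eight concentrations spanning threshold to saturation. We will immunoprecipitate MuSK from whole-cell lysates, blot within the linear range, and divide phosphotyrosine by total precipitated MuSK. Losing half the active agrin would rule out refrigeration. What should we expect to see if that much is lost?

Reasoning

The blot gives phosphotyrosine per unit of precipitated MuSK. That ratio reflects the fraction of receptor activated, which depends on agrin binding to LRP4 and therefore on the concentration of active agrin. If half the protein becomes inert, each refrigerated dose behaves like half that dose of frozen stock. The main assumption is that the myotubes translate this difference faithfully into phosphorylation.

The absence of collagen Q could affect that translation, because collagen Q associates with the MuSK complex and influences its surface abundance. Whole-cell lysates also include internal MuSK that agrin cannot reach, which enlarges the denominator. However, both stocks meet the same randomized batch of cells. Any change in response size or sensitivity applies to both curves and cancels when equally effective concentrations are compared.

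Saturation could conceal a loss, since half of a large excess still activates all available receptors. That would defeat a single high-dose comparison, but eight concentrations from threshold to saturation cover the informative region. For a simple hyperbolic response, a dose that normally gives 50 percent of the maximum above vehicle would give about 33 percent. Several doses along the rise, blotted in the linear range over four runs, offer a reasonable prospect of resolving that difference.

Receptor turnover during treatment could also alter the ratio. One hour leaves little time for substantial changes in MuSK expression, though, and any internalization or dephosphorylation should be the same at equal active doses. It would not change the relative potency.

Losing half the active agrin should therefore shift the refrigerated curve about twofold to the right, or 0.3 log units, doubling the nominal concentration needed for a half-maximal response. The baseline, shape and maximum should remain the same, with weaker phosphorylation at low and intermediate doses and convergence at saturation. This forecast can be held with considerable confidence, and the comparison should go ahead as planned.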